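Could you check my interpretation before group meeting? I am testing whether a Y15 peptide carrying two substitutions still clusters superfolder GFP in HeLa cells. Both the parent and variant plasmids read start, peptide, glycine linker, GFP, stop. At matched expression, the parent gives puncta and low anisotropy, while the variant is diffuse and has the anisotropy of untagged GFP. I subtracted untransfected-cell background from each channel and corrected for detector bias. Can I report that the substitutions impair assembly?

Yes, your data support that reading. I would hesitate if the peptide were the very last part of the fusion, because Y15 can assemble poorly there, and a good tag could look defective. Yours directly follows the start codon, so that concern does not apply and there is nothing to reclone. Diffuse fluorescence can also hide small clusters, particularly with monomeric cargo, but those would lower the anisotropy. Your parent construct shows that this cargo and layout can produce both signals.

Go ahead with the ordinary analysis.

1. Plot anisotropy for the parent, variant and untagged GFP, showing each independent transfection.
2. Score the fraction of cells with puncta, using one threshold and the same brightness range throughout.
3. For routine biochemical confirmation, spin the lysates and compare GFP in the pellet and supernatant. Expect much of the parent to pellet and the variant to remain largely soluble.

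Report that the substitutions impair assembly in HeLa cells over the expression range you tested.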